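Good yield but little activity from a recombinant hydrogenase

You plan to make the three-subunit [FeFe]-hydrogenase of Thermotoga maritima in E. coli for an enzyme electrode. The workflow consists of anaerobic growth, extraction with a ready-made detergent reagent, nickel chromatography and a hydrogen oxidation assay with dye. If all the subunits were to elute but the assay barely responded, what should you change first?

Examine the lysis step before rebuilding the construct or replacing the maturases. Recovery from a column does not show that extraction preserved function. The related HydABCD of Caldanaerobacter still purifies after B-PER lysis but retains very little activity, which may reflect injury by the detergent. Expect that enzyme to oxidise hydrogen at least forty times faster in a dye assay when prepared as in step 3. Other hydrogenases, such as HydA1 and CpI, tolerate BugBuster under strict anaerobiosis with dithionite, so test your own pairing of enzyme and reagent.

1. Divide one fresh pellet equally. Separate cultures would confuse extraction losses with differences in expression.

2. Protect both portions alike. Saturate the buffers with nitrogen, and pass argon over the pellets, suspensions and extracts.

3. Take up one portion in 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM dithiothreitol and 2 mM flavin mononucleotide, allowing 10 mL per litre of original culture. Add lysozyme and DNase I. Sonicate at 20% amplitude in 5-second bursts with 5-second rests, accumulating 20 minutes of bursts. Include every component, since sonication in plain buffer is not assured of the same result.

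4. Extract the other portion with your detergent procedure.

5. Clear both lysates and determine hydrogen-dependent benzyl viologen reduction per milligram of protein. Use nitrogen-saturated assay buffer to measure background.

6. Separately, compare buffers containing and lacking fresh dithionite, after checking your nickel resin's compatibility. Reports suggest that some hydrogenases deteriorate more quickly without it despite rigorous oxygen exclusion.

Where the two lysates perform similarly, retain the detergent and follow activity through the column, turning to maturation if both start out weak. Where the detergent lysate is clearly poorer, make the electrode enzyme by the full sonication procedure.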